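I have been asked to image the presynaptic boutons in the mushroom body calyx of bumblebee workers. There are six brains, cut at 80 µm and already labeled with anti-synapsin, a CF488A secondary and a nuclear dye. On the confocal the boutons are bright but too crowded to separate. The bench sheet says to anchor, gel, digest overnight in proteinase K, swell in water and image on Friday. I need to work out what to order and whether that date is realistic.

Friday is too soon, because I should stain these gels again before swelling them. Their present brightness will not last. Gelation and digestion remove dye, and 3.3-fold expansion spreads the rest through about 36 times the volume.

My instinct says that proteinase K leaves nothing for an antibody to recognize. Yet a second round can brighten digested insect brain considerably, perhaps because surviving epitopes become exposed or because fresh secondary binds fragments of the first primary.

So I will order twice the antibody and add at least four days. After digestion I will wash out the protease with PBS and repeat the primary at its original strength and duration, which is 1:50 for two days at 4 °C. I will wash, apply secondary at 1:250 for two more cold days, wash again, and only then do six 15-minute water changes.

The evidence for the gain is qualitative, so one brain will also supply once-stained, secondary-only and no-primary gels for imaging at matched settings. If I gain only background, I will drop the extra round.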